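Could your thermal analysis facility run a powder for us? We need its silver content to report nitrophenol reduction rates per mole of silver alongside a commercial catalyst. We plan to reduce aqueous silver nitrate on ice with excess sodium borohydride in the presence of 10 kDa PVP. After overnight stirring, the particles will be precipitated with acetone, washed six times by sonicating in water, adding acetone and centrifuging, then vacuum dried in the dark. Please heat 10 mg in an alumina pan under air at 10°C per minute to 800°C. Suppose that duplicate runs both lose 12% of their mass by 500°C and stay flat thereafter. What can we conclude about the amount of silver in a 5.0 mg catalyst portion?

The balance reports what remains after heating, so begin with the arithmetic. A 12% loss leaves 88%, or 4.4 mg from a 5.0 mg portion. If all of that were silver, you would have about 41 micromoles. The question is what else could survive in the pan.

PVP can char, but in air the char should burn away, and a flat trace from 500 to 800°C argues against much remaining. Silver oxide decomposes to metal well below your final temperature. Silver itself does not melt until about 960°C and should hardly evaporate. None of these worries me much.

Now follow the other reagents. The excess borohydride hydrolyses overnight to sodium borates, and sodium nitrate is also present. Six washes sound ample for removing water-soluble salts, but look at how each wash ends. You add acetone before centrifuging, so you never discard a purely aqueous supernatant. Nitrate should largely leave in the mixed solvent, but sodium borates dissolve poorly in acetone-rich mixtures. They could dissolve during every sonication and come down again with the particles.

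Would the trace reveal that? Hydrated borates lose water mostly below 500°C, which you could mistake for part of the polymer loss. They then remain as an involatile salt or glass, giving a plateau just as flat as silver's. Duplicates would agree because both come from the same powder. With borohydride in excess, the carryover could be substantial, making you overestimate the silver and understate your rate per mole against the commercial catalyst.

I would conclude that the portion contains at most about 4.4 mg of silver, or 41 micromoles. For the rate calculation, digest a weighed portion in nitric acid, measure its silver by ICP-OES, and use that value. I am confident in the upper limit. Borate carryover is a risk inferred from your workup, and I cannot tell its size, but it is plausible enough that I would not report the residue as pure silver.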